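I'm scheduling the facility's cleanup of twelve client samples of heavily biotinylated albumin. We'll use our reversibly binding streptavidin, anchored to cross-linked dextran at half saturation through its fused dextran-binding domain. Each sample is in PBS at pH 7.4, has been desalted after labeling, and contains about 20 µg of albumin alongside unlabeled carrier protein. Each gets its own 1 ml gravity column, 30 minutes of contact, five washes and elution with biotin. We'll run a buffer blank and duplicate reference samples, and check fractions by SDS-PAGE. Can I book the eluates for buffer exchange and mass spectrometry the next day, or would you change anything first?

The first thing to settle is how the load compares with what each column can hold. Twenty micrograms of a 66 kDa protein is about 0.3 nmol. A bulky fusion at half saturation may give a fairly sparse resin, but even a couple of nanomoles of streptavidin per milliliter would be a severalfold excess. The unlabeled carrier does not compete for those sites, and desalting should have removed the free biotin that would.

Heavy labeling helps the albumin stay bound through five washes. It could also slow elution, but this streptavidin binds reversibly, and excess biotin fills each site as it opens, so I would expect some tailing rather than serious loss. Any fusion protein that detaches has plenty of vacant dextran to rebind.

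Go ahead as written and book the buffer exchange and mass spectrometry for the next day. Keep the flow-through and later elution fractions until you have seen your planned gel, which will show which fractions to pool.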